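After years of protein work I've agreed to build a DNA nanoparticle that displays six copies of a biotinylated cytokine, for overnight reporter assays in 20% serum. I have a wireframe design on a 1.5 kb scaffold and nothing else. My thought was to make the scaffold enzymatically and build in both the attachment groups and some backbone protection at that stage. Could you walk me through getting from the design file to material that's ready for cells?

Build protection into the scaffold, but put the biotins on six staples, because enzymatic incorporation scatters them randomly.

1. Choose six outward-facing staple ends and order them with biotin-TEG. The rest can be standard desalted oligos.
2. Make the scaffold by asymmetric PCR with a Taq-based enzyme, 1 µM forward primer, 20 nM reverse and 30 to 35 cycles. Replace about 20% of each dNTP with its alpha-thio version (160 µM normal plus 40 µM thio). Much less protects little, and by about 35% folding suffers even though the PCR still works.
3. Gel purify and desalt the single-stranded band. One picomole is about 0.5 µg.
4. Fold 20 nM scaffold with tenfold to twentyfold staples in TAE with 12 mM magnesium chloride, cooling from 80 to 25 °C overnight.
5. Remove free staples with five washes on a 100 kDa filter, then check by agarose gel and AFM beside an unmodified control. The best thio fraction may vary with design, so try 15% if you see more unfolded scaffold.
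6. Add the particles to tenfold excess streptavidin per site to limit crosslinking, then purify by size exclusion.
7. Add twofold to threefold excess cytokine per site, ideally monobiotinylated, and repurify into sterile PBS. Measure loading, since each streptavidin can bind several copies.

Test survival overnight in your actual medium, as thio protection is only partial and you may lose half or more. If needed, coat with oligolysine-PEG at one amine per phosphate and recheck activity. Check endotoxin, and include free cytokine and cytokine-free particles as controls. Load the cytokine before it meets medium, especially biotin-rich RPMI.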